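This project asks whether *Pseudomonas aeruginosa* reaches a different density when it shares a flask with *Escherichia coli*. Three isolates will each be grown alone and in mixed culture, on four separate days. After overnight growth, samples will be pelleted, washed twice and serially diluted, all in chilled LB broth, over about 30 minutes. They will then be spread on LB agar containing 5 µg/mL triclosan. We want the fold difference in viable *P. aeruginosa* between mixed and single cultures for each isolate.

We will count the triclosan plates as proposed and apply no recovery correction.

Counts on this agar can be misleading when *P. aeruginosa* has first spent about half an hour in phosphate-buffered saline (PBS). The cells stay viable, yet many may fail to form colonies, to an extent that varies with strain and apparently with plating density. That loss requires the buffer exposure as well as the triclosan. Our cells are washed and diluted entirely in LB broth, so the exposure never occurs. Changing to minimal agar or scaling the counts upward would address a problem that this protocol does not have.

The analysis will proceed as follows.

1. We will resuspend each washed sample in its original volume and keep it cool until plating, because cells can multiply in broth. Mixed and single cultures will be handled in alternating order.
2. We will make tenfold dilutions by transferring 20 µL into 180 µL of LB, and spread 100 µL from several of them.
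3. As ordinary medium controls, we will plate *E. coli* alone to confirm that it is suppressed, and plate the single *P. aeruginosa* cultures on plain LB as well. Selective and plain counts should be about equal.
4. We will use plates with roughly 30 to 300 colonies, checking that neighboring dilutions differ about tenfold.
5. We will calculate CFU/mL as colonies × dilution factor ÷ plated mL.
6. For each isolate and day, we will subtract the log10 count of the single culture from that of the mixed culture. The mean of the four differences and its 95% confidence interval will be converted back to a fold difference.

Independent cultures are the replicates, and duplicate plates will be averaged within a culture. A consistent reduction in the mixed flasks will be read as a real reduction in viable *P. aeruginosa*.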